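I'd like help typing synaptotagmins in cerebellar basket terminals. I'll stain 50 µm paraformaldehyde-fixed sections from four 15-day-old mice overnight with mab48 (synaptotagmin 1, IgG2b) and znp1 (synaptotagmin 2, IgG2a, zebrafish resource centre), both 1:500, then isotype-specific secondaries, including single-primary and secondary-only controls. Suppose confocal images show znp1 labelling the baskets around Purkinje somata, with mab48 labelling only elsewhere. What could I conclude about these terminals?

The two primaries are different mouse isotypes, so your secondaries can distinguish them, and the single-primary and secondary-only sections will reveal channel crossover or background from endogenous mouse IgG. Labelling by mab48 elsewhere in the same section shows that it works under your fixation and staining conditions.

Since znp1 was raised against zebrafish material, one might wonder whether it recognises something else in mouse baskets. The likeliest candidate would be synaptotagmin 1, the closest relative of synaptotagmin 2, but your result would argue directly against that: the baskets would then also stain with mab48, and znp1 would light up the mab48-positive terminals generally. An unrelated target would have to be concentrated in these particular terminals, and there is little reason to invoke one. Znp1 is an established marker of mouse synaptotagmin 2, and this isoform is characteristic of fast-releasing, parvalbumin-containing interneurons such as basket cells. Cross-reactivity is therefore not a serious competing explanation.

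With clean controls and the same pattern across the four mice, you could conclude that basket terminals around Purkinje somata at postnatal day 15 contain synaptotagmin 2 and have no detectable synaptotagmin 1. Of the two isoforms, synaptotagmin 2 is thus the likely calcium sensor for fast GABA release at these terminals.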